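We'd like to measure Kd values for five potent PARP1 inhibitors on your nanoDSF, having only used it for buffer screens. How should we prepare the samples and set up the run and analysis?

NanoDSF will confirm binding and compare stabilization, but it is unlikely to give reliable Kd values for potent PARP1 inhibitors. Micromolar protein depletes nanomolar binders, and extrapolating from the melting temperature requires enthalpies and reversible unfolding. For Kd, I'd use SPR with single-cycle kinetics and long dissociation times. Displacement ITC is an alternative if protein is plentiful, or an activity assay with tight-binding analysis if Ki will do.

For the melts, use the catalytic domain if possible, since full-length PARP1 gives more complicated curves. Start at about 5 µM (0.2 mg/mL) in 25 mM HEPES, pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Run a pilot with and without 50 µM of each inhibitor, and reduce the protein as far as the signal allows. Include compound-only capillaries, because some PARP inhibitors, notably rucaparib, absorb or fluoresce enough in the UV to interfere.

Then prepare 12 twofold dilutions from 100 µM, with DMSO fixed at 1%, in duplicate or triplicate. Include DMSO controls and a reference such as olaparib in each run. Make 25 to 40 µL per point, incubate for 30 to 60 minutes at room temperature, spin and load about 10 µL per capillary. Set the excitation power with the discovery scan, then run from 20 to 90 °C at 1 °C/min, recording turbidity if available.

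Take Tm from the derivative of the 350/330 nm ratio, checking both individual wavelengths too. Two transitions below saturation usually represent free and bound protein, so don't average them. Compare compounds by their shifts at the same excess concentration, remembering that the order needn't match affinity exactly.

If you do fit the series, use a thermodynamic model with ligand depletion, ideally with an unfolding enthalpy from DSC, and report an apparent Kd with its temperature. The midpoint of an ordinary dose-response fit will mostly reflect your protein concentration. Tm should keep rising past saturation. If it goes flat at one equivalent, possibly because dissociation is very slow, fitting the plateau makes binding look too weak. In that case, try anchoring the model at the ligand-free Tm and first saturated point, and check the estimate by SPR, since this remedy is unvalidated for PARP1.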